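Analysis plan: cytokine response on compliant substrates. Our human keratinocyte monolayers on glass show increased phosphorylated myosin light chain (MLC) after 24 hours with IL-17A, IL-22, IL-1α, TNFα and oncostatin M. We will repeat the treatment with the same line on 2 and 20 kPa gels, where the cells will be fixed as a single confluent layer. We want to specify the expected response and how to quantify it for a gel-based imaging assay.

Predictions from monolayers can reverse when the target is stratified epidermis, where these cytokines can lower phospho-MLC. Here the target is another single layer attached to matrix, and softening the substrate does not remove the increase. We therefore predict a rise on both gels.

We will measure background-subtracted mean intensity with fixed imaging settings, average fields within each culture, and divide treated values by controls of the same stiffness. We will report each ratio with a confidence interval across independent experiments. This question requires no stratified cultures.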